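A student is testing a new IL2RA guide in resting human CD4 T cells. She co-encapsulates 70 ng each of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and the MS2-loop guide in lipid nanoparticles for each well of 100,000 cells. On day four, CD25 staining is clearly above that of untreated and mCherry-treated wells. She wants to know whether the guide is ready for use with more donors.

**1. What is the usual reading, and where does it fail?**

One would normally credit the guide for any rise over these controls. However, excess MPH can turn on a promoter without a targeting guide, and neither control contains MPH. Her result is inconclusive, however bright the staining.

**2. What should she set up instead?**

She should begin around 0.8 : 0.00625 : 1 by mass, meaning 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per well. Merely cutting her MPH fivefold would leave over twenty times that amount. Using separately packaged RNAs, she should hold the other two constant and test MPH from 100 ng down to 0.1 ng, plus none. Every dose needs a scrambled MS2-loop partner. The starting ratio comes from reporter lines, so her optimum may differ.

**3. What would justify moving on?**

She needs a clear gap in percent CD25-positive cells between targeting and scrambled wells, allowing about six days because resting cells respond slowly. She should select the lowest MPH dose giving nearly the widest gap with scrambled wells close to untreated, then co-encapsulate, titrate total RNA and recheck that control.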